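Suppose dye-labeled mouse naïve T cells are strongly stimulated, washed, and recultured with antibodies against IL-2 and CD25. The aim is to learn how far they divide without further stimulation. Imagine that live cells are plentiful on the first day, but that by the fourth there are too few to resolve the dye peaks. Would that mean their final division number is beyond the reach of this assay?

Calling it unmeasurable overlooks possibly preventable death. One founder yields 2^i cells after i divisions, so C_i = live count/2^i counts founder equivalents. Thus ΣC_i tracks survival, while Σ(i × C_i)/ΣC_i gives mean division number.

In strongly activated human naïve cells, adding 31.6 U/mL IL-2 alongside anti-IL-2 and anti-CD25 improves the first without detectably raising the second. Mouse cells and their antibodies need checking, so pilot that addition against blockers alone. If division rises, try less IL-2 first. If late totals improve and the means match, adopt it.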